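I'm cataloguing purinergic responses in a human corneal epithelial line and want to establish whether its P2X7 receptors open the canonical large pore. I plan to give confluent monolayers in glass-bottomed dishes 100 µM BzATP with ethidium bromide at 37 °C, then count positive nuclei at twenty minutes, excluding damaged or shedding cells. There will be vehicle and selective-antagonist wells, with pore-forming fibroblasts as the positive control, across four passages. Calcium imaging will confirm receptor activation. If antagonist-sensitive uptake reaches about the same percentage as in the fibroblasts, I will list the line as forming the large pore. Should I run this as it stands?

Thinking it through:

Most people would accept BzATP-driven, antagonist-sensitive ethidium uptake as the large pore, and your controls deal with the familiar objections. BzATP activates other purinergic receptors, but the selective antagonist addresses that. Dying cells admit ethidium, but you exclude them and have vehicle wells. Calcium imaging and the fibroblasts show that the agonist and assay work.

Could the line match the fibroblasts and still lack the canonical response? I think it could, because of how you score it. Ethidium accumulates on DNA, so a slow trickle over twenty minutes can push a nucleus over threshold just as a rapid flood does. Once most cells have crossed that threshold, two cultures with very different permeabilities give the same percentage. Ethidium is also among the easier probes to admit, being a singly charged cation of about 314 daltons. A restricted P2X7-dependent pathway might pass it while admitting very little of a larger dye, and the antagonist would block that too.

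That possibility matters here because dye permeability depends on receptor density, splice variants and membrane composition, none of which need match between fibroblasts and an unstratified corneal monolayer. Receptors lacking the full C-terminal tail, for example, can carry calcium while supporting little dye uptake, so calcium imaging would not settle it. I cannot say that your line behaves this way, but I am confident that the endpoint count could hide it.

I would therefore change the readout before running it. Record nuclear fluorescence intensity throughout the twenty minutes to compare uptake rates, and add parallel dishes with a larger dye such as TO-PRO-3 under the same controls. List the line as forming the canonical pore if both dyes enter promptly and the antagonist blocks them. Slow ethidium entry alone should be catalogued as limited P2X7-dependent permeability.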